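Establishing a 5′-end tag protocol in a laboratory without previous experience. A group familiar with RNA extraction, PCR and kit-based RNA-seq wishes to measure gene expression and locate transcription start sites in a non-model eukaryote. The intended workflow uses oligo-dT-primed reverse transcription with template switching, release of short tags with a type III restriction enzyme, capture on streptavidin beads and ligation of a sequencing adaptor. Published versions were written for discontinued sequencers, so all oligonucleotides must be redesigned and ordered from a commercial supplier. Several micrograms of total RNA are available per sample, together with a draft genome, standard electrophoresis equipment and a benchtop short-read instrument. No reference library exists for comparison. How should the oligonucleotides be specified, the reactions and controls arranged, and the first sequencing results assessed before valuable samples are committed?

Keep the published enzymology, replace only the platform sequences, and pilot on expendable RNA. Assuming EcoP15I and an Illumina instrument, I would proceed as follows.

1. Specify a switching oligo carrying 5′ biotin-TEG, a unique PCR handle, an 8 to 10 base UMI, the enzyme site and three terminal riboguanosines. Place the site close to the 3′ end, because cleavage occurs only 25 to 27 bases downstream.

2. Put a second site in the anchored oligo-dT primer, since efficient cleavage needs two sites facing each other. Give this primer 5′ biotin-TEG too, which can suppress byproducts containing its sequence, possibly by hindering template switching at its 5′ end. Poly(A)-end fragments will then bind the beads, but should not amplify exponentially without the switching oligo's handle. Give the ligation adaptor a phosphorylated strand and a degenerate two-base 5′ overhang. Draw the complete construct, including dual indexes, before ordering HPLC-purified oligos.

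3. Reverse transcribe 1 µg of intact, DNase-treated RNA for 90 minutes at 42 °C, using a template-switching enzyme and about 1 µM of each oligo. Run duplicates, no-RNA and no-RT controls, and a well-annotated organism's RNA as a reference.

4. Make double-stranded cDNA with minimal cycling and biotin-TEG on both primers. Remove free primers, which compete for streptavidin, then digest with ATP present, capture and ligate. Include no-enzyme and no-ligase controls.

5. Amplify from the adaptor and switching oligo handle for roughly 10 to 14 cycles and purify the expected band by PAGE. Save an aliquot from every stage. An absent cDNA smear implicates reverse transcription, good cDNA without tags implicates digestion or ligation, and a band about 25 bases too short suggests adaptor dimer.

6. Sequence 1 to 2 million reads per library with 15 to 20% PhiX. The benefit of blocking the oligo-dT primer is uncertain in size, so count raw reads containing its sequence in either orientation. Then trim adaptors and added Gs before mapping.

Reasonable targets are at least 70% mapping, under 10% rRNA, replicate correlations above 0.95 for well-expressed genes, and clusters just upstream of coding sequences. Draft annotations often lack UTRs, so judge positions in the reference organism first. Check for strand invasion at G-rich sites and for spliced leaders, which hide true starts.

Commit valuable samples once several starts agree with 5′ RACE and about ten fold changes agree with qPCR. If tags map ambiguously, switch to nanoCAGE or STRIPE-seq for longer reads.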